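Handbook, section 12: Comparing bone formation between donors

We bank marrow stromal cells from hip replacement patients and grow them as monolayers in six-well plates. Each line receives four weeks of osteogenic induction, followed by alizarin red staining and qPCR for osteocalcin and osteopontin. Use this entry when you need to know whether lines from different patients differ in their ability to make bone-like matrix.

1. Replace β-glycerophosphate with 3 mM sodium phosphate, pH 7.4. Release from β-glycerophosphate varies with donor, culture age and feeding, and free phosphate itself shifts both markers, so apparent patient differences may reflect dose.
2. Wash cell layers in Tris-buffered saline, extract in 1 M HCl, and measure calcium and phosphate colorimetrically. A molar calcium-to-phosphate ratio well below bone's 1.63 suggests precipitation, which staining and infrared spectra can miss.
3. Assay spent medium from each line to confirm steady phosphate. Results elsewhere are mixed, so verify this before comparing patients.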